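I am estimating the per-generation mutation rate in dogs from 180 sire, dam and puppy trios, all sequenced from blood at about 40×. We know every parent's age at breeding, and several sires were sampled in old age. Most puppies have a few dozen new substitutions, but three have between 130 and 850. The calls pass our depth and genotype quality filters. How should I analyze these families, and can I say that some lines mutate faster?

Hold that claim until you know where the calls fall. When a clone with a deletion takes over a parent's blood, alleles on the lost haplotype almost disappear from the reads. A puppy inheriting them seems full of new mutations. Parental depth may still pass, and retesting the puppy merely confirms real heterozygotes.

1. Fit a negative binomial regression with an identity link: expected count = b0 + b1 × sire age + b2 × dam age. Test studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N, here 177 and about 0.00028.
2. Plot every outlier's calls by coordinate. This matters most, because hidden parental alleles crowd into one region, whereas hypermutation affects the whole genome.
3. Within a cluster, compare the sire's and dam's heterozygous-to-homozygous ratios with those of other dogs of their breed. Look for depleted heterozygosity and occasional alternate reads in the same parent, including at rejected sites. Low depth favors deletion, but normal depth leaves copy-neutral loss possible.
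4. Resolve doubts with another tissue from that parent, which should be heterozygous. This is useful because inbreeding also creates homozygous stretches. Many calls should match known canine polymorphisms, unless you filtered those out.
5. Mask the region. If the remainder fits the parents' ages, nothing suggests faster mutation.
6. Remove artifactual and poor-quality trios and refit, since extreme counts can conceal milder outliers.

Then phase any dispersed excess. Use your ordinary trios as the baseline, since the paternal share of about 77% is a human figure. A significant skew toward one parent suggests germline origin, so examine signatures, chemotherapy before breeding and biallelic repair defects. Balanced phasing with extra allele fractions below 0.4 suggests postzygotic mutation, possibly a clone in the puppy's blood.

How often dogs show this artifact is uncertain, so examine each flagged family directly.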